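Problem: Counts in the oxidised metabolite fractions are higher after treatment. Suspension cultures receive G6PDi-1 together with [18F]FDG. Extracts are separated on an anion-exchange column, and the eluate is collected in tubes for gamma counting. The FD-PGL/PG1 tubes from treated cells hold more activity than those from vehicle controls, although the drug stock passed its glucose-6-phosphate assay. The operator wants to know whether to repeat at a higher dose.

Run separate G6PD and H6PD knockdowns before changing the dose. Confirm depletion by immunoblotting both enzymes at around three days, then label for 60 minutes in medium containing 1 g/L glucose. If only G6PD depletion lowers FD-PGL/PG1, the product depends on G6PD, whatever the drug does.

That outcome is compatible with your counts. G6PDi-1, like DHEA, can increase tracer uptake and FD-PGL/PG1 despite blocking glucose-6-phosphate oxidation. An increase demonstrates neither underdosing nor faster native glucose flux.

Next, repeat the stock check with FDG-6-phosphate alongside glucose-6-phosphate, each with and without drug (30 mM substrate, 0.6 mM NADP+, 340 nm). The drug's effect may differ between substrates.

Finally, correct the tubes for background and decay, pool the lactone and acid counts, and divide by the counts in all peaks. Multiply by uptake per cell to estimate the amount. Examine the FDG-1-phosphate tubes too, because an accompanying increase suggests a wider metabolic shift.

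This behaviour is not consistent across laboratories, so let these controls establish whether it applies to your suspension cultures.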